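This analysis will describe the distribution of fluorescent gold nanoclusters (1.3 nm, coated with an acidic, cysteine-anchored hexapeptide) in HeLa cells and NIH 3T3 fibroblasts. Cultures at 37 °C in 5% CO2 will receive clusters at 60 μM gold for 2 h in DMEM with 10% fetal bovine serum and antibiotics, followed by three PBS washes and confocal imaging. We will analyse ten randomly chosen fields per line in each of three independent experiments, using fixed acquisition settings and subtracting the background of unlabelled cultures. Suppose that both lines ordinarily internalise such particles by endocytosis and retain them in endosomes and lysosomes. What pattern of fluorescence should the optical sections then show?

If your images misled you despite clean controls, the likeliest blind spot would be something the treatment does to the cells, since unlabelled cultures cannot reveal it. Toxicity could make membranes leaky, admitting clusters throughout the cell, or raise autofluorescence above the background you subtract. However, it would have to injure a substantial fraction of cells within two hours. Your dose is only about 12 μg of gold per mL, bound by thiolates beneath an acidic coat and delivered in serum. Such particles have little tendency to disrupt membranes, so this is unlikely.

The same control cannot reveal clusters stuck to the cell surface. Their negative charge, the serum and three washes should keep that contribution small, and confocal sections will distinguish a surface rim from interior signal.

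You should therefore see discrete fluorescent puncta in the cytoplasm of both lines, often concentrated around the nucleus, with little diffuse signal and dark nuclei in sections through their centres. Although 1.3 nm cores are small enough for nuclear pores, enclosure in vesicles keeps them from reaching those pores. Brightness and puncta number may differ between lines, but both should show this endosomal and lysosomal pattern.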